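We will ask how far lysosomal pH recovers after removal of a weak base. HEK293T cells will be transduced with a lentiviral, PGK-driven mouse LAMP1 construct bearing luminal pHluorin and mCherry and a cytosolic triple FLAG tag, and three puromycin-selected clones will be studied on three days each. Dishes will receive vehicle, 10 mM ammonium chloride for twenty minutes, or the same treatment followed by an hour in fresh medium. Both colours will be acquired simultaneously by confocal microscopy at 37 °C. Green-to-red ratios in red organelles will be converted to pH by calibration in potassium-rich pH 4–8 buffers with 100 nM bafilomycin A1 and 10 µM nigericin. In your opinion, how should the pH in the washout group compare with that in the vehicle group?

Ammonium chloride raises lysosomal pH because ammonia diffuses in and takes up protons. It leaves the proton pump intact and diffuses out on washout, so reacidification should take minutes. It also swells lysosomes, but a twenty-minute exposure is mild, and a ratio between tethered fluorophores largely cancels changes in size.

The tagged LAMP1 could itself disturb acidification. However, PGK expression is moderate, LAMP1 is already abundant, and both groups share the same clones. The construct would have to impair pumping severely to prevent recovery within an hour, which is unlikely.

Bafilomycin and nigericin could mimic failed recovery by lingering on reused chambers or tubing, but calibrating last in disposable dishes removes that risk. The sensor's range matters more for your wording, since pHluorin responds weakly below roughly pH 5.5 and could hide a small residual difference. It will readily distinguish recovery from a sustained rise above pH 6.

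I expect the washout group to return to about the vehicle value, roughly pH 4.5–5, while the group still in ammonium chloride reads clearly higher, at roughly pH 6 or above. Report this as recovery to baseline within the sensor's resolution.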